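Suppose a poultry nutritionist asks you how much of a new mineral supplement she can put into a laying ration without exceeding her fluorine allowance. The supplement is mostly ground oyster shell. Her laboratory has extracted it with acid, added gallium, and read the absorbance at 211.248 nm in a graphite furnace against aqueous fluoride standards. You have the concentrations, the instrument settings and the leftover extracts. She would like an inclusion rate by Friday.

Those numbers come from gallium capturing fluorine as GaF in the furnace. Overheat it, and calcium competes, probably by forming CaF. Calcium that is harmless at 1300 °C can hide roughly a fifth of the fluorine at 1600 °C, so you would allow too much supplement. Any phosphate pushes readings upward, also more strongly when hotter. Before calculating her ration, check the vaporization setting. If it was high, remeasure just above the temperature of maximum signal, usually at 1300 °C. These magnitudes rest on limited evidence, so check recovery at her calcium level.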